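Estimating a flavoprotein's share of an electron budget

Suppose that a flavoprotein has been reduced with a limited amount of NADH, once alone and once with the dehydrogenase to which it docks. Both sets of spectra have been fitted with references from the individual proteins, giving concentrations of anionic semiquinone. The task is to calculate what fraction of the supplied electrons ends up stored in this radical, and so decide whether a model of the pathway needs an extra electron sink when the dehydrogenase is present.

Verify the radical concentrations before adding a sink. Docking can weaken semiquinone absorbance while raising its yield, so free-protein references may make stored electrons seem missing. Evidence for this is limited to one protein pair, so test yours: mix preformed semiquinone with the dehydrogenase, without further reductant, and compare against the dilution-corrected sum of their separate spectra. Check by electron paramagnetic resonance (EPR) that the radical survives. Then quantify frozen reaction endpoints, with and without dehydrogenase, by nonsaturating EPR, calibrating double integrals against spin standards and subtracting resting signals. The stored fraction is [radical]/(2 × [NADH supplied]).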